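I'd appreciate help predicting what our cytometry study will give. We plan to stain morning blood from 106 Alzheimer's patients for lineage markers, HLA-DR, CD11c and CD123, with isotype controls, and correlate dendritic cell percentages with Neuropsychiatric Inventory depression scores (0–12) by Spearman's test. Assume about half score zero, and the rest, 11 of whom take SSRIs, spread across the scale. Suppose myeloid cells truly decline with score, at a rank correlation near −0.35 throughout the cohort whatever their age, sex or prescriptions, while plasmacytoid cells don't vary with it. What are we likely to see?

Let's start with what the cytometer counts: lineage-negative, HLA-DR-positive events, divided into CD11c-positive myeloid and CD123-bright plasmacytoid cells. What else could land there? Basophils carry CD123 but essentially lack HLA-DR, while the lineage stain removes most monocytes and B cells. Any leakage would have to track depression or rival the variation between patients to change our answer, and we have no reason to expect either.

Because we measure percentages, expansion of another population could lower myeloid values. But that would pull plasmacytoid values down too, so they give us a useful check. Morning sampling limits circadian variation, and the stipulated relationship holds regardless of prescriptions, so the 11 SSRI users cannot explain it.

Now we put half the patients at zero. Do those ties hide the trend? They remove only about an eighth of the variance in score ranks, which would at worst soften −0.35 to roughly −0.33. With 106 patients, chance correlations have a standard deviation near 0.10. If there were no relationship, we would usually land within ±0.19, and our expected signal sits well beyond that.

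So we are likely to see a significant negative myeloid correlation near −0.35, with a rough 95% interval of −0.50 to −0.17, a typical p around 0.001 or below, and about 90 to 95% power. The plot will show a tall column at zero and a scattered downward trend. The plasmacytoid correlation should be near zero and nonsignificant.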